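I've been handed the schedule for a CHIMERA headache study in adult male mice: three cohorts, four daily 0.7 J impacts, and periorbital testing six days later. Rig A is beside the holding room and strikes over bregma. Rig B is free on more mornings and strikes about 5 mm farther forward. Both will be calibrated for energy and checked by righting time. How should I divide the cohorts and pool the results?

Pooling assumes that the rigs deliver one treatment, yet they apply it in different places. When only some consequences of a stimulus depend on position, two setups can agree on a routine check and disagree on the real endpoint.

Righting would tell me that A and B are interchangeable, while B would probably contribute nearly normal thresholds. An even split could roughly halve the average effect and inflate the scatter. If each cohort used a single rig, I might call the result a failure to replicate.

Periorbital allodynia follows bregma impacts, whereas equal impacts about 5 mm forward leave thresholds near sham, even with the same righting delay. That evidence is modest, but enough to stop me treating these as replicates.

I'll book all three cohorts on A unless B can be realigned first. To qualify B, I'll centre it over bregma using external landmarks, verify contact with an inked piston, and pilot it against shams. Only then will I size the study and divide the mice, balancing groups across rigs.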